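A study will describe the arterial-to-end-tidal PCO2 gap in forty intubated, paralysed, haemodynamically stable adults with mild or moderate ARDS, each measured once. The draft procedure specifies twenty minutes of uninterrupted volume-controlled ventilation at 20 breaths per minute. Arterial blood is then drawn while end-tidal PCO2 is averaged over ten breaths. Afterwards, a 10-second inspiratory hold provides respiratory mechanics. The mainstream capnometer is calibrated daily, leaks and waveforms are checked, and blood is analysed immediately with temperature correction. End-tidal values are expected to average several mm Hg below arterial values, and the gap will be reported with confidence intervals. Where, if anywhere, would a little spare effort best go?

The manoeuvre most capable of distorting this gap is the inspiratory hold. Ten seconds without expiration gives alveolar gas extra time to equilibrate with blood, which could raise end-tidal PCO2 in the following breaths and narrow the difference. In your sequence, though, both values have been collected before the hold begins, and each patient is measured once, so there is no later sample for it to affect.

Twenty minutes of unchanged ventilation is a reasonable settling period in paralysed, haemodynamically stable patients. Body carbon dioxide stores might still be adjusting slightly if the settings had just changed substantially, but slow drift moves both values in the same direction, and you sample them together. Ten breaths span thirty seconds, which matches an arterial draw well and smooths breath-to-breath variation.

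At 20 breaths per minute, slowly emptying lung regions may leave the capnogram still rising at the end of expiration. That can widen the gap, but it is a real feature of these lungs at the stated settings and belongs in the quantity you are describing. The same applies to alveolar dead space and shunt, which are why end-tidal values should sit below arterial ones in ARDS. Separating those contributions would matter only if you meant to interpret the gap as a pure measure of dead space.

As for measurement error, a mainstream sensor avoids the smearing caused by a sampling line, and daily calibration with leak and waveform checks covers the likely causes of falsely low readings. Immediate analysis limits changes in the syringe, while temperature correction makes the blood value comparable with gas exhaled at the patient's own temperature.

Forty independent patients will give a 95% confidence interval for the mean of about a third of a standard deviation on either side. If the spread were 5 mm Hg, for example, that would be roughly 1.6 mm Hg each way, which is adequate for describing a gap of several.

I don't see an addition that would repay the effort, so I would run the procedure as drafted.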